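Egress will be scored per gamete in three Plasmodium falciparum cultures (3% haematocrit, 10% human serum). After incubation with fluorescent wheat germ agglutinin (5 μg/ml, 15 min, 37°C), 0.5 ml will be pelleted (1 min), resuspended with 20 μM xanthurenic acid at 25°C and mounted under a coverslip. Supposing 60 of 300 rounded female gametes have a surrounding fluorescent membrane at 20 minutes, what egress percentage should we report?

The wheat germ agglutinin is added before activation, so it labels the surface of the host red cell. A rounded female that still has a fluorescent outline has therefore activated but remains inside its erythrocyte membrane, while one without an outline has egressed. The 60 outlined cells are the ones that have not emerged.

This lectin can also agglutinate red cells, which raises the question of whether pelleting will produce clumps that prevent individual scoring. To shift the percentage, clumps would have to hide a substantial share of the gametes, and hide one class preferentially. At 5 μg/ml for 15 minutes, the lectin is a light label spread over a very large red cell surface at 3% haematocrit, and serum glycoproteins compete for it as well. Resuspension and spreading under a coverslip should leave cells individually visible, and an occasional small cluster would make little difference to a count of 300.

We will therefore score the remaining 240 rounded females as egressed, giving (300 − 60)/300, or 80%. Twenty minutes after cooling and adding xanthurenic acid is long enough for normal emergence, so this is a suitable endpoint. We will report 80% egress among rounded female gametes at 20 minutes, with 20% still enclosed, and show the value for each of the three cultures alongside their mean and spread.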